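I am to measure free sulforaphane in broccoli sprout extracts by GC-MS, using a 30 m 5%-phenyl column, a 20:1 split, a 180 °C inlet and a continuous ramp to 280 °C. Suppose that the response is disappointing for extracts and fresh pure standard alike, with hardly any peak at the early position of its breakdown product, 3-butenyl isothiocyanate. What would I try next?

Most people would blame poor extraction, but that couldn't affect the pure standard.

What bothers me is that I am treating a long, hot passage as though it only sorted molecules. Conditions applied for one purpose can attack other susceptible groups, and a check aimed elsewhere will pass regardless. Restoring copper and zinc to the enzyme SOD1 can oxidise its cysteines while metal content and activity look perfect. That oxidation may explain why it then fails to aggregate.

My reassuring check would be the tiny early peak. But only product already present at the start of the column arrives there. Any made during the journey emerges later, smeared out ahead of sulforaphane. I could lose much of my signal and still declare the compound intact.

So I would test for decomposition inside the column, tracing m/z 113 across the standard's whole run and looking before sulforaphane for a broad hump with the product's spectrum. Then, with helium at 1.5 mL/min, I would hold 60 °C for a minute, climb at 10 °C/min to 150 °C, and stay for 14 minutes, or until sulforaphane is completely out, before heating to 280 °C. The inlet can go up to 225 °C, which costs under 1% at this split, and the transfer line can run at 290 °C. The hump should disappear and the response improve.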